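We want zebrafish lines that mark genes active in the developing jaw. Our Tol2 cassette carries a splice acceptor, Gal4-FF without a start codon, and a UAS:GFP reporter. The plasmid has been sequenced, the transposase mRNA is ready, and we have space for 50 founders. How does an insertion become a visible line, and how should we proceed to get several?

Build a Gal4-VP16 version and make it your default before raising any fish. The reason follows from how the signal arises.

Lacking a start codon, Gal4 is translated only as a fusion to the trapped protein. The host gene therefore sets its abundance, and the attached protein may hamper it. Roughly, reporter output scales as host expression × fraction of activity retained × activator strength. You see a line only when that product exceeds your detection threshold, and you choose only the last factor. Attenuating it can hide so many insertions that 50 founders yield nothing. Meanwhile, the toxicity of overexpressed Gal4-VP16 has not been evident with these fusions.

This mechanism is inferred, and the evidence covers one backbone, so check yours. Inject about 25 pg of each plasmid, with and without 25 pg of transposase mRNA, and image at three days with identical settings. Embryos without transposase should be dark. If Gal4-FF is dimmer, drop it. Raise the brightest 20–30% of the Gal4-VP16 embryos and expect roughly seven lines from 50 founders.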